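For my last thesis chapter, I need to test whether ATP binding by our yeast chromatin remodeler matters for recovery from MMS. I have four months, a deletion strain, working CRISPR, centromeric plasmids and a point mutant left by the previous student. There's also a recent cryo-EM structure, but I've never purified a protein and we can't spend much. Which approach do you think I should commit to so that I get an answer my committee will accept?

Commit to CRISPR point mutants at the native locus and skip purification. That fits four months and avoids plasmid copy-number variation.

1. In the first two weeks, sequence the inherited mutant, check its position in the structure, and confirm that the deletion is MMS-sensitive.
2. By week six, make a Walker A lysine-to-alanine allele to impair binding, a second nucleotide-contact allele chosen from the structure, and a Walker B glutamate-to-glutamine allele to impair hydrolysis. Keep two sequenced isolates each, and confirm normal protein levels using a tag that leaves wild type functional.
3. By week ten, spot them beside wild type and the deletion on 0.005 to 0.03% MMS, using plates poured within a day because MMS decays. To test recovery itself, give 0.05 to 0.1% for 30 to 60 minutes, quench with 5% sodium thiosulfate, wash, and count colonies in three independent experiments.
4. Rescue with wild type on a centromeric plasmid, leaving the last month for writing.

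If editing stalls by week four, put the alleles on native-promoter centromeric plasmids in the deletion strain.

Agree on the claim with your committee now. If all alleles are equally sensitive, you've shown that the ATPase cycle matters. Greater sensitivity in the binding mutants suggests a role beyond hydrolysis, although proving lost binding would take a collaborator's biochemical assay.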